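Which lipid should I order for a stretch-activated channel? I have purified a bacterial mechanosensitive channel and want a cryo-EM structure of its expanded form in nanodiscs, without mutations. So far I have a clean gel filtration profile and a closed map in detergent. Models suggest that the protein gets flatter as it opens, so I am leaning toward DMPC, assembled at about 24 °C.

Best answer: Order DSPC, with DOPC as a control. Bulk bilayer thickness can mislead in discs: thin DMPC leaves MscL closed, whereas long, saturated DSPC favors flattened, expanded states. The scaffold may hold too few lipids over a fixed area, creating tension. Assemble at room temperature and remove detergent at 4 °C, even though DSPC melts near 55 °C. The mechanism is unproven and the evidence covers one channel, so before imaging, spin-label a moving helix and check by DEER spectroscopy that its distances depart from those in the control.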